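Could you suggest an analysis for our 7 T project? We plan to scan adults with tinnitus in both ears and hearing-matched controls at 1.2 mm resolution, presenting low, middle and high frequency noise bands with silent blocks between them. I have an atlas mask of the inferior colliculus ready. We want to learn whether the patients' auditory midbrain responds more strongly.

Keep the atlas, and also have someone who cannot see the diagnoses draw each person's colliculi. In one-sided tinnitus, a larger patient response can stop being significant when individual outlines and per-condition voxels give way to a template and fixed voxels. The outline seems the bigger factor. Whether this extends to bilateral tinnitus at 7 T is an open question, which you can check without extra scanning.

First, rank voxels by each person's F-test of all bands against silence, and retain the top 10% within each outline. Convert to percent change from those voxels' baseline, and fit an identical group model to the atlas and hand-drawn values.

Second, stay within one outline and compare that fixed selection with a fresh top 10% for every band.

At each stage, look at how large the patient-control gap is and how wide its confidence interval is. Wide intervals leave the answer provisional, while plainly different estimates make it method-dependent. Put a stronger midbrain response in your abstract as a firm result only if both outlines and both selections support it.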